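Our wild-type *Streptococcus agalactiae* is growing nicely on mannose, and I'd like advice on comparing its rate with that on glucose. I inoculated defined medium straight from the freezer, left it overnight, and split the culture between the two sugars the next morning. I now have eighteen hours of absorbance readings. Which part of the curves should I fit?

That starter in defined medium matters more than the fitting window. Even one such overnight can enrich mutants of FabT, the repressor of fatty acid synthesis, making growth look better than your wild type manages. Rerun with three independent Todd Hewitt starters, refreshed to mid-log phase and washed twice in sugar-free defined medium just before inoculation. Fit the log-linear portion after one or two doublings. Confirm what you measured by sequencing *fabT* from the inocula and finished wells. Use whole populations, because a single colony can miss a mixture.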